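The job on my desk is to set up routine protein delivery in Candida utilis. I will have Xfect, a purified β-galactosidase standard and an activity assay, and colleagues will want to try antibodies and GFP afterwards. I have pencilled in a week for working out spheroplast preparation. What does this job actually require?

I can have that week back. Xfect brings β-galactosidase into walled cells, and stripping the wall gives a similar sum of internal and surface activity. What raises that sum, about two-and-a-half-fold over the usual PBS procedure, is using early-log cells in salt-free MES. That buffer improves antibody and GFP delivery too.

I will harvest below OD600 1, resuspend in 10 mM MES at pH 6.0, and add protein premixed with Xfect for half an hour. After an hour at 30°C, I will wash, trypsinizing whenever I need internal activity. The walls stay on.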